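Chromatin immunoprecipitation is meant to map where a protein binds DNA. It can miss occupied sites near gene starts, possibly because other machinery obstructs capture, and a second map made on that principle tends to miss them again.

Yeast toxin assays score clearing, death staining and colony counts. All three register harm to growth or survival, so cells that respond only by elongating escape them together. In both fields, several tests have one blind spot.

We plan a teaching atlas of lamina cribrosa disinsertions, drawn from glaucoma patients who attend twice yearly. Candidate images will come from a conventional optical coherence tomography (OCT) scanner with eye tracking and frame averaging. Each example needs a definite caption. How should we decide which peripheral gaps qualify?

The handy confirmations, adjacent slices and en face views, reuse one signal and inherit its faults. Like the repeated map and the three yeast scores, they can agree wrongly, though here by adding a finding. Conventional OCT detects one polarization component, and birefringent sclera alters polarization, so an intact border can look detached throughout. The atlas could teach an artifact.

1. Rescan candidates densely with polarization-diversity detection, balancing the reference powers.
2. Locate each gap in the conventional-style image, |E1 + E2|², where E1 and E2 are the channel signals.
3. Inspect that slice in the polarization-independent image, |E1|² + |E2|². Accept persistent, unshadowed gaps.
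4. Caption untested examples "suspected defect, birefringence artifact not excluded".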